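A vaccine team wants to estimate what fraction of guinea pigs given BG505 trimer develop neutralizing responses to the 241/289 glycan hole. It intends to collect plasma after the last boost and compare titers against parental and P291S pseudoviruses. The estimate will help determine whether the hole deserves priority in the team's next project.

**1. What would be wrong with counting every P291S loss?**

It could overstate the frequency. P291S adds glycan 289, but it also eliminates neutralization by certain guinea pig antibodies that bind C3/V4, outside the hole.

**2. What should the team measure?**

A reasonable starting panel contains the parent, individual S241N, P291S and T465N knock-ins, and mutants at 339, 363, 392, 357–360 and 396. Run duplicates with a VRC01 control, and call a titer under half the parent's a loss. No single loss suffices. S241N also blocks some fusion-peptide antibodies, T465N affects several specificities, and changes at 357–360 or 396 impair both C3/V4 and C3/465 antibodies.

**3. Which animals belong in the numerator?**

A P291S-sensitive plasma supports the hole when it also loses S241N activity but withstands N339A and the 357–360 change. One that loses against all four may be mixed, and one that loses only against P291S is unresolved. Report those two groups separately, and count the first group after confirming footprints by electron microscopy.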